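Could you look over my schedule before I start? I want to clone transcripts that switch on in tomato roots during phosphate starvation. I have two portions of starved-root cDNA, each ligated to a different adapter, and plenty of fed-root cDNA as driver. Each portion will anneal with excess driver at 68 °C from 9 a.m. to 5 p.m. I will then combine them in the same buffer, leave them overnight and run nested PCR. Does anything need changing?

Your schedule can stay as it is. Unchanged buffer becomes a problem when the first hybridization runs beyond roughly 18 hours. Annealing has then nearly stalled, and without extra polyethylene glycol, too few hybrids carrying both adapters may form to give a library. Your first step lasts eight hours, which leaves enough single strands to pair overnight.

Combine the portions without denaturing them again, hybridize, dilute, fill in the ends and amplify as planned. Before cloning, confirm that a known starvation transcript has risen relative to shared transcripts.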